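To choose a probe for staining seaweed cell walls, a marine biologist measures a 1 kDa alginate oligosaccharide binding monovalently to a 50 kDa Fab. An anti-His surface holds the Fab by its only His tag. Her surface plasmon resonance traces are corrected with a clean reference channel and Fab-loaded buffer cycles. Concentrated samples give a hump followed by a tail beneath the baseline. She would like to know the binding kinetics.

Each trace sums two mass changes: sugar arriving and Fab departing, apparently released by binding itself. Sugar-free blanks leave that second term uncorrected. With a fiftyfold mass ratio, 1% departure removes half the maximum signal, undermining global 1:1 analysis.

Arrival dominates early, so fit exponentials to association before the hump declines. Their rates follow kobs = ka × C + intercept, yielding ka from molar concentrations C. Departure leaves a lasting deficit, so fit dissociation independently as A × exp(−kd × t) + offset, permitting offsets below zero. Because continuing loss can still bias both constants, test whether they hold across different fitting windows.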